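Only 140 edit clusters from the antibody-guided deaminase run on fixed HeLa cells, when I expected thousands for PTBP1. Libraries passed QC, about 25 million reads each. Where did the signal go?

Most likely the editing was too sparse for clusters to be called, but rule out the analysis first. Library QC says nothing about whether the deaminase worked.

From your existing alignments, plot all twelve substitution rates by transcript strand, ideally against an IgG or no-primary control. Then inspect known targets, such as the introns flanking PTBP2 exon 10 and PTBP1 exon 11. Assuming a cytidine deaminase, the patterns read as follows:

- Little excess C-to-T anywhere suggests weak activity or poor access. If you use rat APOBEC1, check the editing buffer and temperature, since PBS or room temperature can suppress it. Bind and wash in cold PBS to hold editing off, then rinse twice in cold buffer with about 20 mM NaCl and edit in that at 37 °C. Salt sensitivity may vary between fusions, so check yours on a test RNA in both buffers. Otherwise, test the enzyme on a single-stranded DNA oligo, and check for strong nuclear PTBP1 staining under your exact fixation. If both pass, confirm that the fusion binds your primary's species and isotype, then fix more lightly, since crosslinking obstructs editing.
- Clear editing at targets but few clusters points to the pipeline. Count sites after each filter. Reversed strandedness can discard nearly everything, while strict mismatch limits remove the most edited reads.
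- Few intronic reads means that you missed most PTBP1 sites. Use rRNA depletion rather than poly(A) selection, keep introns in the annotation, and aim for 50 to 100 million reads. Check duplication too, because fixed cells can give libraries of low complexity.
- Similar, substantial editing in sample and control indicates untethered enzyme, so background subtraction erases the signal. Use less fusion and wash more before starting the reaction.

Also look at the 140 themselves. If they lie near CU-rich motifs and overlap published PTBP1 CLIP peaks, the targeting worked and you need sensitivity. Pooling replicates and calling again will show whether more depth would help.

Before making more libraries, compare 0.1%, 0.5% and your current formaldehyde concentration for 10 minutes, each with two enzyme concentrations and an overnight incubation at 37 °C. Read out three or four known targets by amplicon sequencing, and scale up the condition that best beats IgG. If none does, try another validated antibody or methanol fixation.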